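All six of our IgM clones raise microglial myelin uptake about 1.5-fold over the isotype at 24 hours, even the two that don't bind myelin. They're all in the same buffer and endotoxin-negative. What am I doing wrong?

Probably nothing in your technique. When six different clones give the same increase, the likeliest explanation is that the isotype reads low. A control IgM can push 24-hour myelin uptake below buffer alone, and a drop of a third would make inactive clones look 1.5-fold better. Not every control will do this, so test yours against buffer. If it's commercial, check for azide, and dialyse it into your buffer if needed. Confirm its concentration and that it is an IgM too.

The next possibility is something your clones share, such as aggregates or carryover from purification. Size exclusion chromatography will reveal aggregates and clean up both. It's also possible that uptake has plateaued by 24 hours, hiding a real advantage for the binders.

I'd run one plate with buffer alone, the isotype, a binder and both non-binders, at three concentrations, reading at 2, 4, 8 and 24 hours. Spin the antibodies at about 15,000 g for ten minutes first to remove large aggregates. If the isotype falls below buffer and your clones match buffer, the increase was a control artefact. If all the clones beat buffer, repurify them and test a mock purification for carryover. If the binder pulls ahead of buffer and the non-binders early, use that time point.

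Should the non-binders stay active after cleanup, check them against the labelled myelin you actually feed, since protein-based assays can miss lipid binding. If they really don't bind, they are your best matched controls for specificity. Claim increased uptake only when a clone beats buffer across at least three independent experiments, and a myelin-specific effect only when it beats the non-binders too.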